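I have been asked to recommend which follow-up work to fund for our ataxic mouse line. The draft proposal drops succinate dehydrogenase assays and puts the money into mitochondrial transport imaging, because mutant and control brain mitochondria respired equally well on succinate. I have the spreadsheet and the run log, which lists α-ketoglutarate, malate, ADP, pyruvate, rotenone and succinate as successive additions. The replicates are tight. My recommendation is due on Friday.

The log begins with α-ketoglutarate and never mentions glutamate. That matters because the whole case for dropping complex II rests on those succinate rates reflecting capacity.

I cannot treat rotenone as a fresh start. It restricts oxaloacetate production from malate, but leaves aspartate aminotransferase free to act. With α-ketoglutarate abundant, that enzyme favours oxaloacetate, which inhibits complex II. With glutamate abundant, it consumes oxaloacetate. Both genotypes may therefore have been held down to a similar rate, and a deficit of a fifth or so could have gone unseen. Tight replicates would look the same either way.

Before we commit the money, I need the following work.

1. We will make fresh preparations from both genotypes and start them on 10 mM glutamate and 2 mM malate, leaving out α-ketoglutarate. Adding 2 mM ADP and 10 mM pyruvate will give the complex I-linked rate.
2. We will add about 1.5 µM rotenone and then 10 mM succinate, with doses verified by titration, and record the plateau. Atractyloside will then give the non-phosphorylating rate.
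3. We will run the old mixture alongside. For each preparation, 1 − (old-mixture succinate rate / glutamate succinate rate) gives the suppression. I want our own figure because the evidence is narrow and the mechanism is an inference.
4. We will confirm the comparison in glutamate runs where succinate precedes rotenone.

Scaling up the spreadsheet would not help, since the mutants could be suppressed to a different degree.

If absolute succinate rates are lower in mutants with glutamate, I will check that complex I-linked and complex IV rates are spared and keep the direct enzyme assays in the budget. If they still match, with a suitably narrow confidence interval, moving to imaging is reasonable. On Friday I will say that complex II has not yet been excluded and that the funding decision should wait for these runs.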